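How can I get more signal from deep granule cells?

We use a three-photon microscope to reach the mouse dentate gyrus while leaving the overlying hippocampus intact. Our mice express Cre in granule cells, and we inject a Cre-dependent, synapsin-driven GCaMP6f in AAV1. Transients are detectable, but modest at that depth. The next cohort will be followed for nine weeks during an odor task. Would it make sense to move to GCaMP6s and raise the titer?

Most people would try exactly that, since bigger transients help at depth. However, abundant GCaMP6s or jGCaMP8s in granule cells can trigger generalized seizures, usually six to eight weeks after injection. Expression in those cells alone is enough, so your Cre restriction offers no protection.

Stay with GCaMP6f, which rarely does this, and tolerate losing small events. Improve light collection, and use the lowest workable titer. Published evidence is sparse, so verify your preparation in a nine-week pilot with the window fitted, recording EEG, EMG and video for 24–48 hours each week.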